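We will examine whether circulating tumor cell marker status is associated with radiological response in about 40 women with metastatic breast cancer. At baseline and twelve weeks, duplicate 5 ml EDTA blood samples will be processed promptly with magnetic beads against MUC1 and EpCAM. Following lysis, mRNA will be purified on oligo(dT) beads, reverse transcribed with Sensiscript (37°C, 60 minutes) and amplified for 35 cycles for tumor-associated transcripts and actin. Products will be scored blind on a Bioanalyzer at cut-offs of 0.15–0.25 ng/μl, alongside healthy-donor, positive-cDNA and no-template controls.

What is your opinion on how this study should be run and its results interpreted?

My first thought is whether a few tumor cells can survive all this handling and still register. EDTA weakens calcium-dependent adhesion, but antibody capture should tolerate it, and washing removes it before it can sequester PCR magnesium. Prompt processing limits RNA decay, lysis inactivates RNases, oligo(dT) purification removes heme, and Sensiscript suits tiny inputs. As a rough estimate, even tens of cDNA copies can give nanograms of product after 35 efficient cycles. Losses would have to remove nearly every cell or template to erase a signal. That is plausible at one or two cells per tube, or with weak surface antigen expression, but duplicate samples and two capture antigens should keep it from overwhelming the association.

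I also wonder about leukocytes sticking to the beads. They will supply actin, so actin confirms amplifiable RNA without proving tumor cell capture. They should contribute little epithelial transcript, and the healthy donors will show whether that background approaches the cut-offs.

I would run the study as planned, fixing the processing window, each transcript's cut-off and the rule for discordant duplicates beforehand. I would compare twelve-week status with imaging at the same visit, then describe clearance, persistence and new positivity relative to baseline. I expect persistent or new positivity to be commoner with progression, although 40 women will only resolve a fairly strong association. I would report negatives as having no markers detected in the sampled blood, and avoid treating endpoint band concentrations as cell counts.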